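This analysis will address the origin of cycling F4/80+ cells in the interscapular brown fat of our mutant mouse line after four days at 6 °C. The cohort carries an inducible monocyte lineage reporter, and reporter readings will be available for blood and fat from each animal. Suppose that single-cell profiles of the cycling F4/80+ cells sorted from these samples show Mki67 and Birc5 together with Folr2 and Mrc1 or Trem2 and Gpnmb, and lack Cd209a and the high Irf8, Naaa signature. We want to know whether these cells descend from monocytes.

An origin analysis is premature when cycling cells are known only by F4/80. In brown fat of young adult male C57BL/6J mice at this cold time point, new macrophages accumulate while immune proliferation transcripts lie mostly in dendritic cells, including a monocyte-derived subset that expresses the F4/80 gene. Monocyte fate mapping alone cannot separate the two, because monocytes produce both.

Here the cycling cells themselves carry macrophage transcripts and lack dendritic ones. Their identity is settled for these samples, and lineage tracing is the right next step.

For each mouse, we will calculate the reporter-positive fraction of the cycling macrophages and compare it with that of blood monocytes, which indicates labelling efficiency. We will calculate the same fraction for non-cycling macrophages and treat the animal as the unit of analysis. Reporter labelling will be interpreted as evidence of monocyte descent, with reference to the timing of induction. The population will be reported as cycling macrophages in this mutant line, and the origin analysis will proceed without further identity testing.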